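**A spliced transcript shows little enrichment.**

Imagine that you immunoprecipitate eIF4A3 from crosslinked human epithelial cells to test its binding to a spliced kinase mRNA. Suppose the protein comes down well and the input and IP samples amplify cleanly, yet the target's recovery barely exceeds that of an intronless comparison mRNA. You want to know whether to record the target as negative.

Run a matched control IP and measure both transcripts in it. In human cells, the intronless population crosslinks to eIF4A3 above control levels, so your comparison may be between two enriched RNAs. Agreement between labs is incomplete, and the distortion could be minimal for your transcript.

**Check the reference.** Use equal lysate and antibody amounts for the specific and irrelevant antibodies, across three biological replicates, and include one or two more intronless candidates. For assays that double each cycle, recovery in percent is 100 × f × 2^(Cq_input − Cq_IP), with f the ratio of input volume to IP lysate volume. Specific recovery over control recovery gives enrichment. A fourfold-enriched reference leaves roughly a quarter of the target's true enrichment.

**Interpret any excess.** Weak residence of eIF4A3 on the reference is the favoured interpretation, but unchanged recovery after thorough eIF4A3 depletion would point toward antibody cross-reactivity instead.

**Make the call.** If the reference matches its control, keep the original analysis. If it is enriched, withhold the negative call and first try rescoring the kinase mRNA against its own control recovery.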